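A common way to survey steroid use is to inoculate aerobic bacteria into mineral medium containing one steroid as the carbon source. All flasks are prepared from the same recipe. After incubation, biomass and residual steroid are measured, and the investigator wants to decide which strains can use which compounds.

Observed growth requires metabolic capacity and adequate delivery together, so absent growth could reflect a lack of either. Adequate delivery varies with each strain–steroid combination, and neither water solubility nor growth on another steroid predicts it. A uniform recipe can therefore hide capable strains. Because solubilizers are not interchangeable, adding the same one everywhere leaves that problem open. It follows that every apparent negative needs three trials: without carrier, with methyl-β-cyclodextrin and with tyloxapol, each with steroid-free and uninoculated controls. Accept repeatable growth with steroid loss in any of them.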